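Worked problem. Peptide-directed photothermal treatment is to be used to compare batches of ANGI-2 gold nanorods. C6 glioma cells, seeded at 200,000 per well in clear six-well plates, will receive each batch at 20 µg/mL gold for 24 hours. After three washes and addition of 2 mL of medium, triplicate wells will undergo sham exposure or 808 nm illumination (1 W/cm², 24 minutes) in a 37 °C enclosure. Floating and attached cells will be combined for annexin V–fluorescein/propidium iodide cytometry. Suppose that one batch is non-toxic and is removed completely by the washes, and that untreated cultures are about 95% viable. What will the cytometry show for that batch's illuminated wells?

Each illuminated square centimetre receives 1,440 J, which sounds enough to heat cells even without gold. However, only absorbed light heats, and cells, clear plastic and medium absorb very little at 808 nm. The medium is about 2 mm deep and takes up roughly 0.4% of the beam, or 4 mW/cm². Allowing for heat loss, that means a rise of roughly 1–3 °C, which C6 cells tolerate for 24 minutes.

The illuminated wells will therefore match the sham wells, with about 95% of cells negative for both annexin V and propidium iodide. The remaining few percent will be the usual background of apoptotic and dead cells.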